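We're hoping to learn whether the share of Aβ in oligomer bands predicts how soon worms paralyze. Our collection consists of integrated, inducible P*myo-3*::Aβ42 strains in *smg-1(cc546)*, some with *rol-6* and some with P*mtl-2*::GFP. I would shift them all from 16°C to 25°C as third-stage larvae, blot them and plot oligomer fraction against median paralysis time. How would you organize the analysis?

Every point on your plot comes from a separately integrated array, with its own marker, copy number and insertion site. Its timing can therefore reflect more than oligomers. In particular, Rollers paralyze later than GFP strains with the same construct, although the evidence goes no further than anecdote. If your Rollers also happen to share a band pattern, a single fitted line could make that pattern look protective.

Split the collection by marker and examine the relationship within each group. Score the strains together, and repeat the assays to see that their order holds.

Use your blots to check total Aβ too. Sample at 24 hours after the shift, load 20 μg per lane, probe with 6E10 and normalize the full lane's signal to total protein. Strains with different totals remain confounded, and equal totals can still conceal slower induction.

Treat the Rollers and GFP strains as independent tests. Report an association only if it runs the same way in both, among strains with similar total Aβ.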